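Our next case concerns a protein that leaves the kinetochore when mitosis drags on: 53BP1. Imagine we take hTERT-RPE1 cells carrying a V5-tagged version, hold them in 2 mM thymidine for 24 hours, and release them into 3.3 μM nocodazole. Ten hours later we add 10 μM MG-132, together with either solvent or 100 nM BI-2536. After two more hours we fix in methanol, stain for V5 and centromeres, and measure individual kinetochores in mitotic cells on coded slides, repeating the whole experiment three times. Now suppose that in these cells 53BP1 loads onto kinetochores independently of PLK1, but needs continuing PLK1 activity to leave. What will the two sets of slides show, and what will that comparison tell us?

If I follow one cell out of thymidine, it first has to finish S phase and G2, which takes roughly eight to twelve hours. Nocodazole arrests it only once it reaches mitosis. There 53BP1 loads onto its kinetochores and PLK1 begins driving it off. From hour ten, MG-132 preserves cyclin B, helping to keep the cell mitotic in either treatment. With solvent, 53BP1 continues to leave for two more hours. With BI-2536, departure soon stops, while any loading can continue.

My main worry is whether 53BP1 has already gone when the inhibitor arrives. To erase the difference, most cells would have to have lost it by hour ten and be unable to reload it. But ten hours in nocodazole is mostly interphase here, and many cells will have only just entered mitosis or be about to. The earliest arrivals may be dim on both slides, and BI-2536 may delay some late arrivals, but the recent entrants should keep their signal while their solvent counterparts lose it. I therefore expect some spread between cells, with the difference still visible.

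I also ask whether BI-2536 could act through another target. It inhibits PLK2 and PLK3 and can bind BRD4, but one of these would have to control 53BP1 release substantially within two hours. At 100 nM, in mitotic cells with abundant active PLK1 and little transcription, that is unlikely.

I expect weak or absent kinetochore V5 in most solvent-treated mitotic cells, and clearly brighter V5 foci beside the centromere signals after BI-2536. That comparison supports a continuing need for PLK1 activity to clear 53BP1 from kinetochores during arrest, with microtubules absent and proteasomal degradation blocked in both groups. The fixed endpoint won't separate retention from reloading, or by itself prove that initial loading is independent of PLK1, since many cells loaded before the drug arrived.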